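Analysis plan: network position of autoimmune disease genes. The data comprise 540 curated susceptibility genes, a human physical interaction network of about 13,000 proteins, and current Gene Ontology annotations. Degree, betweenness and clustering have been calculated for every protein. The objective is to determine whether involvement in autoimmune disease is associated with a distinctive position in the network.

The primary comparison will use function-matched controls, because uniform sampling would confuse disease involvement with the wiring of immune signaling and other overrepresented processes.

We will propagate biological process annotations to ancestors after removing electronic and interaction-based evidence. Terms with at least 500 genes and no child that large will be retained. Only annotated network genes will be analyzed, and controls will exclude autoimmune and related disease genes.

Because annotations overlap, each control set will be fitted as a whole. From a random set of equal size, random single-gene replacements will be accepted only when they reduce the sum of squared differences from the disease term counts. Fitting will end at zero or 100,000 proposals, with a plateau confirmed. We will generate 1,000 independent sets and 1,000 unmatched sets, then check fit, overlap and mean terms per gene.

For each measure and quartile, p will be the fraction of controls at least as extreme. Both comparisons will be reported and repeated with finer terms. Persistent differences will not establish causation or exclude gene-specific study bias.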